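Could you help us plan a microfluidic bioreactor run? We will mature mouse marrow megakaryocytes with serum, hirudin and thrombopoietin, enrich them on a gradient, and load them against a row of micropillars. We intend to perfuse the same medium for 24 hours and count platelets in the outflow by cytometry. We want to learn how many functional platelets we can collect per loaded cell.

Try serum-free medium from enrichment onward, leaving maturation as it is. In some mouse marrow cultures at least, this brings more cells into proplatelet formation within a day, even with hirudin omitted. Perfusing growth medium might therefore leave useful cells idle.

Start in plates, because labs don't all agree on the effect. Compare your full medium with medium lacking serum and hirudin, using three independent preparations and equal density and thrombopoietin. At 24 hours, count forming cells and total live megakaryocytes. You need healthy cultures and a rise in number as well as percentage, since losing round cells raises the latter by itself.

If that succeeds, run paired chips with identical loading and flow. More proplatelets have not been shown to mean more working platelets, so measure platelets per loaded cell and their response to an agonist. Marrow cells also make more, finer tips without serum, so review your size gates.

Use serum-free perfusion if it delivers more responsive platelets per cell, and keep your present medium if it doesn't.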